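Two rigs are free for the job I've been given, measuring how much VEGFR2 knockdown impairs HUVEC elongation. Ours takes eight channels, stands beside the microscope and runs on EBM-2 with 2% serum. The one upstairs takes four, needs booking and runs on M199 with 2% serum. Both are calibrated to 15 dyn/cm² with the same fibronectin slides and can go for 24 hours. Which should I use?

I might worry about unequal shear, except that both are calibrated to the same value in identical slides.

Still, picking equipment here means accepting the background conditions that come with it. Such conditions look neutral because controls share them, but they can decide whether the component being removed is needed at all. With these rigs I'm also picking a basal medium, and the convenient one would give me twice as many channels suggesting that VEGFR2 doesn't matter.

I couldn't guess that from the recipes, and the cause is unknown. Knockdown simply leaves elongation and alignment intact in low-serum EBM-2, although flow still phosphorylates the receptor there. In M199 it suppresses both, with no growth supplements necessary.

I'll book upstairs and put the cells into M199 with 2% serum and antibiotics four hours before shear. One channel goes to Tie-2 knockdown, a positive control in either medium, which I'll inspect for slight detachment. I'll report the effect as measured in M199.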